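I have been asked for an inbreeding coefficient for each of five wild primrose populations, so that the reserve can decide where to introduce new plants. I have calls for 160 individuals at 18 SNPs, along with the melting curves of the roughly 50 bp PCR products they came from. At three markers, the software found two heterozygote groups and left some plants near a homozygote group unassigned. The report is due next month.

My estimate, F = 1 − Ho/He, compares observed with expected heterozygosity, so missed heterozygotes would masquerade as inbreeding. Those extra groups worry me. A mismatch under a primer, even at its 5' end, can delay one allele's amplification, pulling heterozygotes toward the perfectly matched allele's homozygote. Deleting unassigned plants could worsen the bias.

Evidence for 5' effects is limited, so I'll check. For each suspect marker, I'll sequence about 500 bp with outside primers from an odd heterozygote, a normal heterozygote and a homozygote. Wherever a primer site varies, I'll replace the assay before calculating F.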